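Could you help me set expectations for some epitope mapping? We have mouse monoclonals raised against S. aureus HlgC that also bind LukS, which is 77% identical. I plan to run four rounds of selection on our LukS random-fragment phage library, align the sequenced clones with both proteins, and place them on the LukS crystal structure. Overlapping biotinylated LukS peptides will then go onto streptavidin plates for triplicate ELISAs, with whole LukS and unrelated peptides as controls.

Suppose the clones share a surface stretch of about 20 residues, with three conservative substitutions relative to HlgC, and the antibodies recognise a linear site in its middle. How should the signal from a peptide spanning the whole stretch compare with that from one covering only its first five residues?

Because the antibodies were raised against HlgC, it is fair to ask whether mapping on LukS could point you to the wrong site. For that to happen, the same monoclonal would have to bind one region of LukS and an unrelated region of HlgC. With proteins that are 77% identical, and a selected stretch differing by only three conservative substitutions, recognition of the corresponding site is far more likely. Those substitutions could alter affinity, but you already know that the antibodies tolerate LukS. Your comparison is also between two LukS peptides, so any such difference would affect the strength of the positive signal without changing which peptide contains the site.

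The other consideration is presentation. A short peptide on streptavidin can be sterically hidden, or may lack a shape that it has in the protein. Here the site is linear and lies in the middle of about 20 residues, so it has flanking sequence on both sides, and selection of fragments on phage already indicates that it works outside the intact protein. A short spacer after the biotin should give adequate access. The five-residue peptide could be less accessible, but it lacks the site anyway. A typical linear epitope of roughly five to eight residues, centred in this stretch, would occupy about positions 7 to 14, and even a somewhat longer one would barely touch the first five.

You should therefore expect a strong, concentration-dependent signal from the full-length peptide, and a signal at or near the unrelated-peptide background from the first five residues. Whole LukS should also be positive, although its absorbance need not match the peptide's because loading and presentation differ. That pattern would support a shared HlgC/LukS epitope within the stretch, and the overlapping peptides that retain the middle will define its boundaries.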